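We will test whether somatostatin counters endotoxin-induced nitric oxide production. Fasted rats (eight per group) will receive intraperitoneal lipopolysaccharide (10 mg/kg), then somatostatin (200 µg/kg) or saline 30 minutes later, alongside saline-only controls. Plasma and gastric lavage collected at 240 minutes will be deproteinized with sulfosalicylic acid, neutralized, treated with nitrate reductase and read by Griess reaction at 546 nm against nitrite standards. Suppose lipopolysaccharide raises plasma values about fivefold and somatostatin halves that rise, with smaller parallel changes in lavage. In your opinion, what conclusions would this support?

The assay measures nitrite plus nitrate, so the first question is whether that pool fairly represents nitric oxide production. Some NO is carried as nitrosothiols, and protein-bound forms would be discarded during deproteinization. To explain the somatostatin effect, however, these would have to hold about twice the entire baseline nitrite and nitrate pool, roughly tens of micromolar or more. Plasma nitrosothiols are generally nanomolar to low micromolar, far too little. Acid treatment can also lose some nitrite, but acid-stable nitrate dominates plasma and is recovered by the reductase step.

Clearance also matters, because nitrate is excreted by the kidneys and endotoxin can impair filtration. Retention may contribute, but a fivefold rise within four hours fits inducible NO synthase activity much better. Somatostatin would need to improve excretion greatly to halve that rise, which is unlikely; plasma creatinine would provide a check.

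The results would support the conclusion that somatostatin, given after endotoxin, partly suppresses the increase in systemic NO production, lowering its metabolites from about five to about three times control. The lavage changes are consistent with this but do not independently establish reduced gastric synthesis, since luminal values also reflect circulating nitrate and secretion. Whether somatostatin acts on the synthase, its induction or upstream cytokines remains open.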